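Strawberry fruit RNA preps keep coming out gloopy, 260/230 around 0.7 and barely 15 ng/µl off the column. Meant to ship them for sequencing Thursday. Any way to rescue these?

Possibly, but with tissue left I'd re-extract today. The gloop is almost certainly pectin and other polysaccharides, and cleanup loses RNA you can't spare.

1. For fresh preps, use about 1 g of frozen powder per 10 ml of 65°C CTAB buffer with 2% PVP and 2% mercaptoethanol. Extract twice with chloroform, precipitate overnight in 2 to 2.5 M LiCl at 4°C, wash with 70% ethanol and DNase treat. Sigma's Spectrum kit is a quicker alternative.
2. For rescue, try one expendable prep first. Add potassium acetate to 0.2 M, chill for 15 minutes, spin out the gel, and column-concentrate the supernatant into 15 µl.

Check Qubit and integrity, since 260/230 is unreliable at 15 ng/µl. Ask the facility about low-input libraries, and delay shipping if they're still viscous.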